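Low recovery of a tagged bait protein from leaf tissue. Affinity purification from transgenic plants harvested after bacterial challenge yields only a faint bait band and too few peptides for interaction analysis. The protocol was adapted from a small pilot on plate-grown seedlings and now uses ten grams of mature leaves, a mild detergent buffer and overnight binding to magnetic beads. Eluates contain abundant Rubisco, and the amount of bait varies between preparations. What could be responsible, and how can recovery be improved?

The likeliest cause is bait degradation during overnight binding, since mature, infected leaves are rich in proteases. To locate the loss, immunoblot equivalent proportions of total extract, pellet, cleared input, unbound fraction, eluate and boiled beads.

1. Smaller bands or loss over time suggest proteolysis. Bind for one to two hours at 4°C with fresh protease inhibitors, 1 mM PMSF and 1 to 2% PVPP during extraction.
2. Weak total signal suggests low expression or turnover after infection. Even 35S output can fall in Pseudomonas-infiltrated leaves, though this varies between labs and it may hold steady or rise. Blot seedlings alongside mock and infected leaves taken at the same times, then choose the best line and harvest time. Standardise plant age and inoculum.
3. Bait in the pellet indicates poor extraction. Grind finely in liquid nitrogen and use 2 to 3 ml buffer per gram, with 150 mM NaCl and 0.5 to 1% NP-40. Sonicate or add nuclease for nuclear baits.
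4. Unbound bait indicates poor capture. Titrate the beads, starting around 50 µl, and check their tolerance of your reducing agent.
5. Bait left on the beads calls for SDS elution or on-bead digestion.

Rubisco should fall with shorter binding, thorough clarification, four washes and a fresh tube for the last wash. Optimise on one-gram samples and include a tag-only control. If recovery stays poor, return to seedlings or try TurboID proximity labelling.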